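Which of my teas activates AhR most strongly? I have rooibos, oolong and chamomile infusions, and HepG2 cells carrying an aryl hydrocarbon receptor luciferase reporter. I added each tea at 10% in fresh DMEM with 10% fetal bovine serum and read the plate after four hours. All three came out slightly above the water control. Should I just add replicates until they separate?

**Best answer:** Change the exposure fluid first. Even DMEM stored in darkness can push this reporter a few hundredfold above phosphate-buffered saline (PBS). Bovine serum suppresses that background unpredictably, so your fold inductions shrink and wander.

Rinse the cells, then expose triplicate wells for four hours to 10% tea or water in warm calcium- and magnesium-free PBS. Repeat in pure adult human serum, because rankings can reverse between fluids. Divide each signal by its own fluid's mean water control, and report both rankings. Evidence is limited, so check your own baseline in all three fluids.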